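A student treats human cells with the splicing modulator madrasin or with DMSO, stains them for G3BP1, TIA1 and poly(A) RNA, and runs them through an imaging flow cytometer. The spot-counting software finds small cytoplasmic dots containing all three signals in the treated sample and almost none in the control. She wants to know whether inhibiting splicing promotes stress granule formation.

**1. Which step matters most?**
Challenge treated and control cells with arsenite (0.25 mM, final 30 minutes), keeping unstressed samples alongside.

**2. Why is her comparison insufficient?**
Unstressed controls have almost no granules to lose. Splicing inhibitors such as pladienolide B actually suppress assembly, which shows only under stress.

**3. Are her dots stress granules?**
Her markers also label other assemblies. With arsenite granules as the reference, stain for eIF3b, eIF4B and RPS6, and test cycloheximide and ISRIB sensitivity. Madrasin puncta lack those proteins and resist both drugs, so call them "stress-like granules".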